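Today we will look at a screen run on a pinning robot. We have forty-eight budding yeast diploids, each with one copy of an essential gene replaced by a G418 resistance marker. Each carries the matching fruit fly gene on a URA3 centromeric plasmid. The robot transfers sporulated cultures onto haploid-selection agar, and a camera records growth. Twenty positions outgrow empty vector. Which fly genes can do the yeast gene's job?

You cannot reject the other twenty-eight yet. Haploid selection can miss roughly a third of real rescue, even by yeast's own genes, perhaps because background hides weak growth. Dissect about twenty tetrads per negative on nonselective medium, alongside native-gene and empty-vector controls, and wait a week. Empty vector leaves at most two survivors, so watch for third, fourth, or tiny colonies. Recurring spores that resist G418, grow without uracil, and die on 5-FOA demonstrate rescue. Evidence for that miss rate is thin and laboratories disagree, so check your robot's calls against your tetrads.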